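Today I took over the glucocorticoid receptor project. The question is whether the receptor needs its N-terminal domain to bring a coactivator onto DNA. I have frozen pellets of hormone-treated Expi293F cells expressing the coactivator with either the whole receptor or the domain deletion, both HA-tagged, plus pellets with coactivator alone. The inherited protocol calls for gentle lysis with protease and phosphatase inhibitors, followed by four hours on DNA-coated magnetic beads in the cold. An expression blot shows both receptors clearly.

I should add fresh MG-132 at 20 µg/mL to all three lysates, along with the listed inhibitors. That means 20 µL of a 10 mg/mL DMSO stock per 10 mL, and the same in any buffer used for dilution or binding.

My reason is that the two receptors may not be equally stable once the cells are open. The usual inhibitors leave the proteasome largely unchecked, and a shortened protein can be lost even in the cold. I would see less coactivator and wrongly credit the missing domain. A good expression blot cannot exclude a loss that happens afterward.

I am borrowing this precaution from Oct4, where it is only thinly documented, so the first job is to test it here. I will split each lysate between drug and DMSO, then collect liquid and beads together at the beginning and end of binding. For both HA bands and the coactivator, end signal divided by beginning signal should be about one. If protection is incomplete, I will cut the time or alter the inhibitors before comparing anything. If the drug helps, I still cannot blame the proteasome specifically, because it also hits calpains and some cathepsins.

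Next I need to look at the oligo. Site arrangement can determine which partners a factor recruits, as with Oct4 favoring Jade1 on the dimer-binding MORE element. I will start with a palindromic response element and verify that the whole receptor recruits on it. Binding in 100 mM KCl with three washes at that salt is a starting point, with hormone present throughout.

Finally, either receptor could shift coactivator expression, so every input gets measured. At similar receptor recovery, I will compare bound/input coactivator after subtracting the coactivator-only ratio. Badly mismatched inputs would mean growing new cells and supplying equal amounts of separately expressed coactivator.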